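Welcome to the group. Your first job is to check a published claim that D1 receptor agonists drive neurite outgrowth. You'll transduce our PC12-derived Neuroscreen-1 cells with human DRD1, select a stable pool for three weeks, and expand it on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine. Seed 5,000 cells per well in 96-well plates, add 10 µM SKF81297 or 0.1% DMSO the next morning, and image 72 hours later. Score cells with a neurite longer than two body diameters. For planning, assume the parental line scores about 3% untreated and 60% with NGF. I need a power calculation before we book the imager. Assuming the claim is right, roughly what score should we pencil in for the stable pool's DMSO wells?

It is tempting to borrow the parental 3%, so let's see whether it carries over. DMSO at 0.1% is unlikely to induce neurites, and collagen with full serum is an ordinary growth condition for these cells. Transduction and selection can shift morphology, but give us no strong reason to expect a large rise.

The receptor is a different matter. That 3% describes cells without added DRD1, and PC12 cells characteristically make, store and release dopamine. We are giving them a receptor for something they secrete, and overexpression may add some signaling without any ligand. If D1 activation drives outgrowth, as we are assuming, our vehicle wells may already be stimulated. The 60% with NGF tells us the cells can respond, but it uses another receptor and doesn't give us the SKF81297 effect.

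Could that loop be too weak to matter? Dopamine oxidizes in medium and 5,000 cells is a sparse culture, but release is local and continues over 72 hours. Three weeks of selection could also desensitize the pathway or favor weak responders, since differentiating cells divide less. That would pull the baseline back down, though it could shrink the agonist response too. Either way, using 3% with a large expected effect risks leaving us underpowered.

We should therefore pencil in about 20% for DMSO. This is a deliberately cautious planning value: we can be fairly confident that 3% is unsafe to assume, but the size of any rise is unknown. Before booking, we'll score a small plate of the pool in DMSO with and without the D1 antagonist SCH23390, beside parental cells. That will test for receptor-driven background and give us a measured baseline and well-to-well variance for the final calculation.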